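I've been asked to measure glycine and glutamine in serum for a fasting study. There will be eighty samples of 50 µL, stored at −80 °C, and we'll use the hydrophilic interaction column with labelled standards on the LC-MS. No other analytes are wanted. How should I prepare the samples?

I'll have to remove protein, which means throwing out a fraction and anything stuck to it. That can leave a depleted, lopsided extract. In untargeted reversed-phase work, it probably explains why serum gives better signals when brought to 1% formic acid before acetonitrile: hydrophobic metabolites would otherwise stay on their carriers.

But such a loss depends on binding, and my two targets are small, very polar and essentially free in serum. With this type of chromatography, acid pretreatment actually lowers both their signals. Ordinary precipitation is right for this job. I'll add 200 µL of cold acetonitrile containing the standards directly to each sample, vortex, chill for 30 minutes, spin at 16,000 × g for 15 minutes, and collect the supernatant.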